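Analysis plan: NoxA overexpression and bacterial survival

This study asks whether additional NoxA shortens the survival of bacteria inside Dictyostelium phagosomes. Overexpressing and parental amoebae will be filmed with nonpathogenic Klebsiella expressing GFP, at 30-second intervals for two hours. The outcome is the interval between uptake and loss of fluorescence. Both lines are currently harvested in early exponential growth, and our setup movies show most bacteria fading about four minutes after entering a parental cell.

An immediate comparison could wrongly conclude that extra NoxA does nothing. Four minutes spans only eight frames, so a real acceleration would be hard to resolve. We will therefore lengthen the parental baseline by growing denser cultures, which can slow destruction roughly three- to sixfold.

Parental cells will first be assayed at 0.7, 2, 3.5 and 5 × 10⁶/mL. Before examining the overexpressor, we will lock in the lowest density that yields a 15–20 minute median with normal movement and ingestion. This calibration is necessary because evidence for the effect covers only one amoeba background and one bacterial strain.

Both lines will be harvested at that density, since a more crowded control would favour the overexpressor. We will follow about 30 bacteria per line in each of eight independent experiments, using five planes 3 µm apart to exclude defocusing.

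Kaplan–Meier curves will start at engulfment, with bacteria censored if still fluorescent when tracking ends. Each experiment contributes one replicate, 100 × parental area / overexpressor area under the curves over 0–75 minutes. Values above 100 indicate acceleration in dense cultures, provided controls stayed slow and uptake was similar.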